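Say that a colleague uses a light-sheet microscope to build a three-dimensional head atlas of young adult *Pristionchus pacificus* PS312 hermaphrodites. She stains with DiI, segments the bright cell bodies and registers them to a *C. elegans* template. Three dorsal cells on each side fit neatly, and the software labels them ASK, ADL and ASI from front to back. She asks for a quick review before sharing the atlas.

The template comes from another species, and the fit uses only cell bodies. In *P. pacificus*, the ADL-like axon, which skips the amphid commissure and branches dorsally and ventrally, leaves the last of these three cells. The first has two cilia on a bulbous base, suggesting ADF. Her labels therefore probably sit one cell too far forward. She should anchor the atlas on that axon and relabel the trio, front to back, as AM9 (provisionally ADF), AM4 (provisionally ASK) and AM2 (ADL).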